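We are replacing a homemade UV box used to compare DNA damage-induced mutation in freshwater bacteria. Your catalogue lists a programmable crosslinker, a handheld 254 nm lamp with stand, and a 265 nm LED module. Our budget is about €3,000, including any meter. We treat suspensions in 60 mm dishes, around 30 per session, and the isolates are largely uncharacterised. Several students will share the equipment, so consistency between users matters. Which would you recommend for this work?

I'd recommend the programmable crosslinker with 254 nm tubes, plus a calibrated UV-C meter, which together should be achievable for about €3,000. Its interlocked chamber and automatic dose control suit shared use.

Before ordering, confirm that it reproducibly delivers 2 J/m² (0.2 mJ/cm²), since crosslinkers can overshoot low doses. Sensitive isolates, including some pseudomonads, can show induction at a few J/m² yet appear negative at 100, probably because too few mutants survive. If it can't go that low, use a mesh attenuator and measure beneath it. If many isolates prove very sensitive, the lamp is better, fixed at height in an enclosure with a shutter. The LED mainly suits single-dish or wavelength-specific work.

Warm up the tubes, mark evenly lit positions, and expose 3 ml per dish with lids off at a standard cell density. Start each isolate with 0, 2, 5, 10, 30 and 100 J/m², adding 300 for tolerant ones. Recover in darkness, and report dose and survival alongside mutant frequency.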